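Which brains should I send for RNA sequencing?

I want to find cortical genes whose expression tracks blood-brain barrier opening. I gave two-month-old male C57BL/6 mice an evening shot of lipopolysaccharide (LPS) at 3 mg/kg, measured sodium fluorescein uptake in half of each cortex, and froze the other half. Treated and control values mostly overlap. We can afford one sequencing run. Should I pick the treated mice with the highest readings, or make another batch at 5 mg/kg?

Best answer: I wouldn't do either. With that much overlap, your highest readings may be noise, and you would be sequencing inflammation with little barrier opening. A 5 mg/kg shot can cause some leak, but it can also kill, so your gene list would describe selected survivors. There may be no good one-shot dose. Make new tissue using 2 mg/kg two nights running, which should give reliable leak while sparing nearly every mouse.

Keep a normal 12:12 light cycle, because continuous darkness blunts the effect. Stick to one lot of O55:B5 LPS, made up at 0.5 mg/mL in PBS, with two thaws per aliquot at most.

On the first night, weigh the mice and inject 4 µL per gram intraperitoneally, working under red light an hour after the room goes dark. Mornings work poorly. Give your controls vehicle. On the second night, give the same volumes at the same hour. Watch weights and humane endpoints all the way through.

On the third night, 24 hours after that last dose, inject 100 µL of sodium fluorescein (100 mg/mL) under the skin. At 45 minutes, anesthetize, take blood for serum, and perfuse with cold heparinized PBS. Dissect the cortex and freeze half for RNA.

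Weigh and homogenize the remainder. Combine its supernatant 1:1 with 2% trichloroacetic acid, and treat serum diluted 1:200 likewise. Leave both in the fridge overnight, spin, add an equal volume of borate buffer to the supernatants, and read against a standard curve. After dilution corrections, uptake (µL/g) equals dye per gram of cortex divided by dye per microliter of serum.

The evidence is slim, covers only young males, and other groups have had mixed success. Before paying for libraries, make sure a small batch survives and clearly exceeds controls dosed at the same times. If it shows little leak, review your lights, timing and aliquots first. Your eventual genes will relate to small-molecule leak only.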